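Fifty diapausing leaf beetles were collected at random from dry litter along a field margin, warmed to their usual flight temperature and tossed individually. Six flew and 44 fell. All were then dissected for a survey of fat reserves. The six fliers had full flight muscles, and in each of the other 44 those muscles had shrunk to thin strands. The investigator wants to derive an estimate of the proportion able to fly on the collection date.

A hasty estimate would go wrong if it counted unwilling beetles as unable. To see whether that matters here, split the N beetles tested into F that flew, U that could fly but did not respond, and D that could not fly:

N = F + U + D.

The proportion able is (F + U)/N, whereas tossing gives F/N. The shortfall is therefore U/N.

That shortfall can be large in dormant beetles that keep working muscles but ignore a toss. If such beetles avoid wetness, standing them on a wet tile ringed by water can reveal the hidden fliers.

Here, though, all 44 beetles that fell had flight muscles reduced to strands. No stronger motive could have made them fly. Thus D = 44 and U = 0, and the ordinary toss estimate applies:

F/N = 6/50 = 12%.

Report that 6 of 50 could fly on that date, with a binomial confidence interval for sampling uncertainty. The usual reading, that most were flightless, is correct, and no further stimulus is needed.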